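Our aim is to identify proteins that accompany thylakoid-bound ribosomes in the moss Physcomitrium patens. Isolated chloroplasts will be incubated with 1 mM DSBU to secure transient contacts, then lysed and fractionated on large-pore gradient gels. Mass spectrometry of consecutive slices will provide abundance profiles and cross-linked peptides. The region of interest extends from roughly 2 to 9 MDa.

Extraction will use 1% SDS, followed by Coomassie-free electrophoresis with 0.1% SDS at the cathode. Prior cross-linking is expected to leave most large assemblies inaccessible to digitonin or dodecyl maltoside, whereas SDS should release them with their covalently joined subunits still attached. Support for this is limited and comes from Arabidopsis, so we will first compare all three detergents in moss. Recovery will be scored by summed iBAQ and cross-link counts per slice above 2 MDa, since staining can understate it. An SDS lane lacking DSBU will test dependence on cross-linking.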